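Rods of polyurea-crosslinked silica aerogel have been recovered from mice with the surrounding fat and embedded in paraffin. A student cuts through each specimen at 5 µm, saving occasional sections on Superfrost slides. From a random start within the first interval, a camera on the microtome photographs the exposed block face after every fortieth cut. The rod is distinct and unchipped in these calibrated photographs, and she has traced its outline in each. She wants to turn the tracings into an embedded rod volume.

Begin with what produces each outline. On a stained slide, the visible aerogel equals what was in the block minus anything lost during cutting, transfer and staining. The last loss can be nearly total on Superfrost, silane or poly-L-lysine, which is why egg albumin-coated glass is preferred for viewing this material in H&E.

Her outlines come from the block face, where the rod is still embedded. Slide adhesion cannot affect them, so the standard Cavalieri estimate applies.

Successive photographs are separated by d = 40 × 5 µm = 0.2 mm. A traced area A represents a slab whose volume is approximately A × d. Adding the slabs along the whole rod gives:

V = d × (A₁ + A₂ + … + Aₙ).

With areas in square millimeters, she multiplies their sum by 0.2 mm to obtain cubic millimeters. The random start gives every cutting level the same chance of being sampled. She can calculate this directly for each specimen and report it as volume after embedding, with no recutting or change of slides.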